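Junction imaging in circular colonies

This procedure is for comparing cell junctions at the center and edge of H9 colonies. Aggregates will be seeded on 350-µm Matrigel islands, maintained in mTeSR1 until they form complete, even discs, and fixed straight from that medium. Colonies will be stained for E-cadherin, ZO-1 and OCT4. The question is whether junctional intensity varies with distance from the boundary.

Let the discs fill completely, as planned. Full coverage causes trouble when colonies go on to SB431542 and CHIR99021 induction for central protrusions, because they then mostly form domes. These colonies are fixed while pluripotent, and no induction follows.

1. Feed daily with mTeSR1 and inspect the islands. Cells bordering a gap have free edges, which would confuse a comparison of interior and boundary junctions.
2. Fix once cells cover the whole circle. The colony edge then coincides with the pattern edge, so radial positions are comparable between colonies.
3. Stain all samples together and keep the imaging settings constant, so that handling does not create intensity differences.
4. Check OCT4 at both center and rim, because differentiated patches could have different junctions.
5. Collect confocal stacks through the cell layer, since junctions may lie at different heights across a colony.
6. Measure a central zone and an outer band in each complete disc. Report their paired difference, which lets every colony serve as its own reference.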